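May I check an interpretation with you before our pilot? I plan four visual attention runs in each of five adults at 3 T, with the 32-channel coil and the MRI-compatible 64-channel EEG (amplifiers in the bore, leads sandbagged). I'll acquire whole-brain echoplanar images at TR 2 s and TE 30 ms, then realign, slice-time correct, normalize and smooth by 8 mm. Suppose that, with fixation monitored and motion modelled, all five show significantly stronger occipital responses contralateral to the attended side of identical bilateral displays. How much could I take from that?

Let's draw the two hemispheres and the two conditions. When attention goes left, the right occipital response is stronger, and when it goes right, the left is stronger. The displays are identical, so any rival explanation has to reverse sides with the instruction.

We can try the EEG equipment first. Electrodes, gel and leads can disturb the magnetic and radiofrequency fields, reducing signal near the scalp, perhaps unevenly. But those effects stay in place when attention switches, and we are comparing conditions within the same voxels. They could cost us sensitivity, but they have no plausible way to produce this reversal, and significant effects in everyone would show that enough sensitivity remained.

Next we try the eyes and head, which can follow the instruction. A sustained gaze shift would change the retinal input, but it would have to be large enough to drive lateralized responses while escaping monitoring in all five people. Tiny residual eye movements are unlikely to account for the whole pattern. Likewise, motion left after modelling is a poor explanation for an effect that selects the appropriate visual cortex on each side.

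Then we ask whether our resolution is adequate. Smoothing by 8 mm blurs neighbouring visual areas and mixes some signal across the midline, but that mixing would weaken lateralization. It limits how precisely we name the areas without threatening the hemispheric result.

So we can take this as good evidence that covert spatial attention modulates occipital BOLD responses in these five adults, and that our task and imaging pipeline detect it with the EEG equipment in place. That is a successful imaging pilot and a sound reason to proceed. The contrast does not separate enhancement of the attended side from suppression of the other, the population effect size will be rough, and we would judge EEG quality from its own recordings.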